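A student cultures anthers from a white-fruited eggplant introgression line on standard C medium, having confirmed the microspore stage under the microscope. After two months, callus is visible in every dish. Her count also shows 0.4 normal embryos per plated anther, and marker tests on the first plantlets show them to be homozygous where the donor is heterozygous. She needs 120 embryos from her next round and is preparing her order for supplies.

**What would a hasty reading get wrong?** It would take the callus as a sign that C medium has failed, overlooking her good yield of embryos of microspore origin.

**When would another induction medium be worth testing?** It would be worthwhile if properly staged anthers produced only callus. Half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside can rescue some such genotypes, but hers already responds well.

**What should she order?** She should order enough C medium for 120 ÷ 0.4 = 300 anthers and repeat her existing procedure.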